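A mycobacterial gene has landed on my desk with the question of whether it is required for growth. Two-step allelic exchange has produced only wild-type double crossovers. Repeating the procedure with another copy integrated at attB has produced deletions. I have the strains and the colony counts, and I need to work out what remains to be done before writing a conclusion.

So far I know that the second copy makes the deletion recoverable. It could do that by helping mutants arise, compete or survive sucrose, without being needed for ordinary growth. Genes with this pattern can turn out to be dispensable, although there is little evidence on how often or why. I need to see whether this strain can give up its last copy.

First, I'll confirm that the native locus is deleted and that the only intact gene sits at attB.

Second, I'll transform that strain with an empty vector that uses the same site but has a different resistance marker. An equal amount of the same vector containing the gene goes into a parallel transformation. Without that control, a blank plate would mean nothing.

Third, I'll select for the incoming marker only, on the medium and at the temperature I care about, and incubate long enough for slow growers.

Fourth, I'll screen for loss of the resident marker, because colonies with both probably still have the gene. PCR and Southern blot must show that putative nulls have no intact copy anywhere.

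Fifth, I'll compare the vectors by verified swaps per microgram.

Comparable numbers would make the gene dispensable under these conditions. I would then passage without antibiotic, screen for vector loss, measure the unmarked null's growth and complement any phenotype. Success with only the gene-carrying vector would strongly support essentiality, which regulated depletion could corroborate. Very rare nulls would go for sequencing to look for suppressors. Failure of both vectors would be uninformative, and if the resident cannot be exchanged I'll use depletion instead.

Meanwhile, my report will give the counts and say: "We obtained the deletion only when a second copy was present. The gene may be required under these conditions, but establishing this will take removal or depletion of that copy."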